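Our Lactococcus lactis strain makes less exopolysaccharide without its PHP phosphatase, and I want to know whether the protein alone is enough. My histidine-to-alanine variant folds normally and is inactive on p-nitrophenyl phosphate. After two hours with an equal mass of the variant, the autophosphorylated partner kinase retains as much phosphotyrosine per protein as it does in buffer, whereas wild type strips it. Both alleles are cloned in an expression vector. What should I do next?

Most people would go straight to complementing the deletion, and that is the right move here. Rescue becomes misleading when a mutant has been called inactive solely on small artificial substrates, because it may still work on its natural partner. Your variant has already had a long incubation with that partner, at a high enzyme dose, and left it phosphorylated. You can use the allele you have.

1. Transform the deletion strain with the wild-type construct, the variant, and empty vector.
2. Grow independent transformants alongside the parent strain, and measure exopolysaccharide relative to cell density.
3. Confirm by immunoblot that the two phosphatases accumulate to similar levels.
4. Measure phosphotyrosine relative to total kinase in those same cultures.

Provided wild type restores production, read the outcome in the ordinary way. A well-expressed variant that behaves like empty vector means that production probably depends on catalysis. A variant that restores production while the kinase remains hyperphosphorylated supports a function for the protein apart from its activity.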